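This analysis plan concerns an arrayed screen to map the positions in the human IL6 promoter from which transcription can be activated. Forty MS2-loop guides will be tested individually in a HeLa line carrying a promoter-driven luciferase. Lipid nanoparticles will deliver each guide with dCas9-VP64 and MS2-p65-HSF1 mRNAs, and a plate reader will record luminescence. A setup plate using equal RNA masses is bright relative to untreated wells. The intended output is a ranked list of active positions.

Ranking will begin only after the MS2-p65-HSF1 (MPH) dose has been calibrated. An oversupply can activate a promoter independently of targeting, so scoring against untreated wells could turn inactive positions into hits. The setup plate will therefore not count as evidence of guide activity.

Calibration will centre on a dCas9-VP64 : MPH : guide mass ratio of 0.8 : 0.00625 : 1. This value is not established for our promoter or cells. Individually packaged RNAs will supply a constant 80 ng of dCas9-VP64 and 100 ng of guide per 100,000 cells, with MPH spanning 0.1 to 100 ng and also omitted. The range is wide because a severalfold reduction from equal masses can leave a large surplus.

At every level, specific signal will be defined as luminescence with a targeting guide, preferably validated, minus luminescence with a scrambled MS2-loop guide. We will adopt the lowest level that approaches maximal specific signal while scrambled wells resemble untreated wells.

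That mixture will be co-encapsulated and its total dose titrated. Every screening plate will include matched scrambled wells, against which positions will be scored. Rising background will prompt an MPH reduction and an MPH-only test.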